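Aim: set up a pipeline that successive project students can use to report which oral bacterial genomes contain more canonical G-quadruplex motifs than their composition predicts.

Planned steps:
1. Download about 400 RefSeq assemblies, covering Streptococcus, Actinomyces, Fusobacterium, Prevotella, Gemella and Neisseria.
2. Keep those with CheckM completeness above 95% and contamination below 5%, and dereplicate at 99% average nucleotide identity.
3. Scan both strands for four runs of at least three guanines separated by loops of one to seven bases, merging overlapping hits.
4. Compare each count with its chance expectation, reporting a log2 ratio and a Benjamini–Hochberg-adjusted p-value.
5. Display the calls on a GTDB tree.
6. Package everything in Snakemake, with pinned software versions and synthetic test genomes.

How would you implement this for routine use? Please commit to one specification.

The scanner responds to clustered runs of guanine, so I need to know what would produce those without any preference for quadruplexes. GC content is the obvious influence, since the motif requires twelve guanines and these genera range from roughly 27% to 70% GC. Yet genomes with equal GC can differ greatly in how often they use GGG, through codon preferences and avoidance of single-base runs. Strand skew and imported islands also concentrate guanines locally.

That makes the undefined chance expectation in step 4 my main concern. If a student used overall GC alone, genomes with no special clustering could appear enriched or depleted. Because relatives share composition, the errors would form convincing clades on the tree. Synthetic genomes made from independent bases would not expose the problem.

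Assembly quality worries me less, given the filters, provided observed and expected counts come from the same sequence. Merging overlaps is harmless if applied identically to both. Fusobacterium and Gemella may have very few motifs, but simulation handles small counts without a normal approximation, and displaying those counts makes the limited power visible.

Over what distance must composition be preserved? Shuffling across a G-rich patch dilutes it and understates chance motifs, even if GGG counts are kept. The distance comes from a small amount of experimental evidence rather than deduction: low-GC genomes often have patches on roughly the kilobase scale.

I would base calls on 9,999 dinucleotide-preserving shuffles within 1 kb windows, rejoined and scanned identically, using adjusted empirical p-values below 0.05 and adding 0.5 to both counts for the log2 ratio.

As one small check, measure guanine-run density in 200 bp bins out to 1 kb from motifs, excluding the motifs themselves. Flanks near twice the genome average mean that a genome-wide expectation would mislead, while flanks near the average suggest that patches contribute little.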